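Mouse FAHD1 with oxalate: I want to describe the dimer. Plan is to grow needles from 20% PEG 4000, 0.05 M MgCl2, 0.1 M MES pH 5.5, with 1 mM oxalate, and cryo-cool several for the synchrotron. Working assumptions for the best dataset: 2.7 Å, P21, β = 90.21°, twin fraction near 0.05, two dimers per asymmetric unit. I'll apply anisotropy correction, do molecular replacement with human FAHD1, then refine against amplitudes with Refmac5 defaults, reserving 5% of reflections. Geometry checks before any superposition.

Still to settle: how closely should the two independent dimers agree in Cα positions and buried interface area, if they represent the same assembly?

If I imagine getting this comparison wrong despite good geometry, my first suspect is twinning, since β so close to 90° permits pseudo-merohedral overlap. But a fraction of 0.05 means that only about 5% of each intensity comes from the other domain. That perturbs typical amplitudes by a few percent, well below the usual model misfit at 2.7 Å. I would worry at fractions around 0.2 or above. Here, ordinary amplitude refinement should cost little and should not rearrange a dimer.

My other suspect is artificial agreement. Both dimers start from the same human model, and any noncrystallographic symmetry restraints would pull them together, particularly where anisotropy weakens the data. That could hide shifts of a few tenths of an ångström or a misplaced loop. It is unlikely to hide a subunit rotation of several degrees, which should show in difference maps, especially if I place the monomers separately.

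I would therefore expect the same assembly to give roughly 0.3–0.6 Å Cα RMSD over the ordered residues of the whole dimer, with buried areas within roughly 5–10%. I would try both chain pairings, use identical residue ranges and the same area convention, and treat termini and mobile active-site loops separately. Differences in that range are comparable to coordinate error and packing effects. A whole-dimer RMSD above about 1 Å with closely matching monomers, or an area difference beyond about 15–20%, would merit a closer look. The plan is sound as it stands.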